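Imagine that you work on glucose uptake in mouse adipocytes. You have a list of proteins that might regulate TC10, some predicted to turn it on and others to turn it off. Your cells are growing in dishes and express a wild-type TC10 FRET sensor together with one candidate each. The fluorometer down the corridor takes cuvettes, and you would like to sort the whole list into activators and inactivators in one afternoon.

Now, how do those cells get into a cuvette? You would probably reach for trypsin. Yet in HEK293T cells, trypsinization alone takes overexpressed TC10 sensor from about its ceiling to its floor. Once it is on the floor, even an excellent GAP cannot push it lower. Trypsinizing your controls too does not help, and you cannot count on ice to hold the signal.

That behavior is established for one sensor in one cell line, so check your adipocytes. Measure sensor alone and the active and inactive mutant sensors, both attached and detached. Subtract background and divide acceptor emission by donor emission to get R. Then work out (R − R_inactive)/(R_active − R_inactive) within each preparation. One is the ceiling, and zero is the floor.

If attached cells sit high and detached cells sit low, split your list. Test the inactivators, the GAPs, by imaging cells where they grew, and trust negatives only if a known GAP works. Test the activators, the GEFs, after deliberate trypsinization, when the ratio has room to climb.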